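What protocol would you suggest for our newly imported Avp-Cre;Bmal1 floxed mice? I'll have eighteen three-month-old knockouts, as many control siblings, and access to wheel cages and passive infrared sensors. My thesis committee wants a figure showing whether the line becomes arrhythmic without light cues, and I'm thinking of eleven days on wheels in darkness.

Record four weeks or more in darkness, and compare genotypes using one assay and the same last seven days. Eleven days can miss the outcome, because in one line like yours most animals take about 10 to 20 days to lose their detectable wheel rhythm. Most seemingly retain a slight home-cage rhythm, though whether assay, cohort or scoring explains this remains unresolved.

Reports differ across labs, so check yours by randomly giving half of each genotype wheels and putting sensors over every cage. If only wheel rhythms disappear, show both readouts in your figure.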